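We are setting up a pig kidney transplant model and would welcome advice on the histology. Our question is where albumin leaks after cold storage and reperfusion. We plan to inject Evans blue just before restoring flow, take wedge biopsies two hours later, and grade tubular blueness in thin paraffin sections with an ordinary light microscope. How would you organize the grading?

Validate the color before grading it. In rat kidneys after warm ischemia, brightfield misses leaked Evans blue in thin fixed sections although the organ is dark blue. That warrants a check in pig grafts.

Take adjacent sections from a blue graft and a dye-exposed nonischemic kidney. Leave one unstained, immunostain one with an antibody recognizing pig albumin, and run one without primary, quenching endogenous peroxidase in both staining runs. Accept dye grading only if it agrees with specific tubular albumin staining. Until then, plan on mapping by immunostaining and use the blue for gross inspection.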